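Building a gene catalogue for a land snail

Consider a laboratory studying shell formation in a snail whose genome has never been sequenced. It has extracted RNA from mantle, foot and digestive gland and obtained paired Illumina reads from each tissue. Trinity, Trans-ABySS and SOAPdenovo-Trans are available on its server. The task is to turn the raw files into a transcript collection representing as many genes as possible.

Select the assembler before cleaning the reads, because preserving coverage does not benefit every program. Trinity and Trans-ABySS are sensible defaults and usually gain a little completeness from light trimming. The same treatment can roughly halve recovery of conserved BUSCO genes in SOAPdenovo-Trans at k = 25.

Begin by correcting errors with Rcorrector. For Trinity or Trans-ABySS, then trim lightly. For SOAPdenovo-Trans, clip adapters in Trimmomatic and apply SLIDINGWINDOW:4:15 MINLEN:30. This cuts reads where mean quality over four bases falls below 15 and drops those shorter than 30 bases. Losing about a quarter of the reads is no reason to relax it.

Assembler rankings are not fixed. Given strictly filtered input, SOAPdenovo-Trans at k = 21 or with several k-mers can rival or surpass Trinity in completeness, so run them side by side.

The trimming advice rests on limited plant data. For a snail, verify it by assembling identical libraries after light and strict trimming, then scoring BUSCO recovery, complete open reading frames and read mapping.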